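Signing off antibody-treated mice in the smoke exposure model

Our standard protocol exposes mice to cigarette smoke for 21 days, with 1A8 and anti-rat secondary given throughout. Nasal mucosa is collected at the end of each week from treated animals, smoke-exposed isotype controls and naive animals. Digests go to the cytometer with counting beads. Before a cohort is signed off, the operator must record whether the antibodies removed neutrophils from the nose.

A quick overall count could mark a cohort as failed when one neutrophil subset has almost vanished. Nasal Siglec-F+ cells can remain suppressed for weeks while Siglec-F− cells respond irregularly.

1. Give intravenous fluorescent anti-CD45 just before euthanasia, so circulating cells can be excluded.
2. Stain surface markers, then fix and permeabilise for Ly6G, because the treatment blocks its surface detection.
3. Select live, single, extravascular CD11b+ Ly6G+ leukocytes and divide them at the Siglec-F fluorescence-minus-one boundary. This is the essential step, as it reveals which population was lost. Never dump Siglec-F or CD11c, which neutrophils here can express.
4. Enter counts, percentages and depletion for both subsets every week, because an early loss may not last. Use 100 × (1 − mean treated count / mean same-week isotype count), and attach confidence intervals.
5. Sign off each subset individually, since a negative experiment cannot exclude a role for one that persisted.
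6. Compare the two time courses without presuming which falls further. The supporting evidence is narrow, and results differ among laboratories.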